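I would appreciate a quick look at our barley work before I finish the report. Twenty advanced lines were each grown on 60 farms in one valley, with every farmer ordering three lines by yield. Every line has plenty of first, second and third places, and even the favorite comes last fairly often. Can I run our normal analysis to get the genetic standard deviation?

Even your favorite often loses, and those upsets let rankings measure distance. Genetic standard deviation tends to be understated when it reaches about twice the residual and replication is limited, because near-certain winners and losers get huge variances and hardly any weight. Your mixed placings indicate a much smaller spread, for which about 30 farms per line generally suffice. Go ahead with your 60. Fit the Thurstonian model, calculate quasi-variances q, and analyze the means by REML with random line effects and weights 1/q. Report the square root of the line variance, in residual standard deviation units.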